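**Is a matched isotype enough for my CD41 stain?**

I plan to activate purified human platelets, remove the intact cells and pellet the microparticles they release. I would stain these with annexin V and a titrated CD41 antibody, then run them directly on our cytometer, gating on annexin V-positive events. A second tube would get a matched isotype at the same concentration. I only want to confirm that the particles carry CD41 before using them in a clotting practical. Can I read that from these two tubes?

**Best answer**

Yes, those two tubes will answer your question.

There are microparticle experiments in which an isotype misleads. Particles pelleted from human leukocyte cultures often stain above isotype with antibodies to lineages they never came from, while the markers they ought to carry reach about double the isotype at best. A modest shift there cannot be taken as antigen. For cultured material, the default is therefore to try each antibody on identically prepared particles from at least two cell types that lack its target.

Your particles, however, come from purified platelets, and your marker is CD41. That staining is specific, and comparing it with an isotype gives the correct answer. Within the annexin V gate, expect something like a tenfold separation. That figure describes this particular stain, so don't adopt it as a pass mark for other antibodies.

Keep the gate and instrument settings the same for both tubes, run the experiment as planned, and report a clear shift over isotype as CD41 on your platelet microparticles.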